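An experiment can report that nothing happens simply because something stood in the way. Biologists asking whether cells pass fats to each other without touching often separate them with a finely perforated sheet. Transfer can disappear, although unfiltered liquid from the donor cells delivers it. Possibly the sheet stops the larger fat-carrying particles. A component chosen for one job may thus also decide what gets delivered.

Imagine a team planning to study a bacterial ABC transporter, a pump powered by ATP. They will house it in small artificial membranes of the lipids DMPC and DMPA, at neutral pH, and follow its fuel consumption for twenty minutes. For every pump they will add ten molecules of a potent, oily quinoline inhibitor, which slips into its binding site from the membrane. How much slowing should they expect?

The membrane is there to hold the pump, as the sheet is there to hold the cells apart, and it too lies on the delivery route. The likeness is one of logic, since these lipids aren't a sieve. Still, if they admit little drug, the team could dismiss an excellent inhibitor.

Which lipids cause trouble has to be learned by measurement, and the limited evidence says to expect hardly any slowing. Such a drug can need about 300 molecules per pump in this mixture, while ten suffice in POPE and POPG, which better resemble a bacterium's own lipids. Poor penetration may explain the gap.

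Simply adding more risks wrecking the membrane. The team should also prepare pumps in four parts POPE to one part POPG, test both preparations from one to at least 300 drug molecules per pump against drug-free controls, and proceed with the membrane in which a small dose works.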